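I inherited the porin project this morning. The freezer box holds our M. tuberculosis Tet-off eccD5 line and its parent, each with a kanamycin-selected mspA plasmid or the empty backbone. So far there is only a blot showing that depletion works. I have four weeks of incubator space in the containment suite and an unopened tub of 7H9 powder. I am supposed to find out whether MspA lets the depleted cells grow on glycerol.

What else will that channel admit? Copper comes to mind, but the zinc in 7H9 can also stall this kind of strain on its own. Both are already in the powder, so I would risk mistaking metal inhibition for poor rescue.

I'll weigh out the base myself, skipping copper, zinc, iron, albumin and Tween, and add 0.5% glycerol and 0.01% tyloxapol. Growth will be slower, so every control needs that same medium. Iron should be harmless, which makes 40 mg/L ferric ammonium citrate my fallback.

I can't rely on the parent with MspA, since it may look fine regardless. My real warning would be the undrugged Tet-off line lagging with porin relative to backbone. Kanamycin can bind copper, so I'll keep it equal everywhere. The precedent is only one strain, so I'll also return each metal individually at its 7H9 level.

I'll pre-deplete for three days with 100 ng/mL anhydrotetracycline, wash, seed at OD600 0.01 and redose weekly. I'll believe rescue if it matches unrepressed growth and requires both MspA and glycerol, with EccD5 still depleted and PDIM retained.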